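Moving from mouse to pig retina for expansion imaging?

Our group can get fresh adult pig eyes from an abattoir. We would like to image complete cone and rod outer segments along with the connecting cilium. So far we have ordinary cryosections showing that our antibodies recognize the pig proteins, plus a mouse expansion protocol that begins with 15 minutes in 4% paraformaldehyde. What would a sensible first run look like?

**Best answer:** An expansion image records whatever structure survived fixation, was linked into the gel, and then swelled with it. Cilia come through brief fixation well, but outer segments may not. In dogs, the mouse timing leaves them torn and ballooned beside normal-looking cilia, probably because the membrane stacks need more stabilization. Fixing for about a day protects them better without noticeably limiting expansion. That guidance rests on limited canine evidence, so test it in pig using paired eyes.

1. Make eyecups by removing cornea, lens and vitreous.
2. **Fix one in 4% paraformaldehyde for 3 hours, followed by 2% for 24 hours.** Give its partner your usual 15 minutes. Treat them identically afterward.
3. Take 5 mm punches from matching regions and peel the neural retina from the pigment epithelium. Save neighboring tissue for unexpanded sections.
4. Incubate overnight at 37°C in anchoring solution containing 2% acrylamide and 1.4% formaldehyde.
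5. Allow 90 minutes in initiator-free monomer solution. Polymerize with initiators on ice for 45 minutes, then at 37°C for 60 minutes.
6. Denature for the entire 90 minutes at 95°C in SDS buffer, as the long schedule was established with this treatment. Expand and stain.
7. Compare rhodopsin and cone arrestin with the unexpanded sections, watching for fragmentation and irregular swelling. Tubulin alone cannot settle this.
8. Divide each gel's final diameter by its original diameter. Also divide the acetylated tubulin width of the connecting cilium by 201 nm. Values around 4.2 and 3.8, respectively, are reasonable guides, although 201 nm is a mouse width that may differ in pigs.
9. Verify that centrin is internal to the axoneme and CEP290 external, and check your faintest antibody under both conditions.

Adopt the longer schedule if it gives better outer segments while keeping expansion, localization and usable signal.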